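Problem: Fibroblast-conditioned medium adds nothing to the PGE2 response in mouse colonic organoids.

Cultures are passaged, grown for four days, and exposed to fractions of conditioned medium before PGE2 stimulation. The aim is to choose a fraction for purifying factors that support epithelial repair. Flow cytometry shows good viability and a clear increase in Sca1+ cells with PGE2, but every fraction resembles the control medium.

Possible cause: The fractions may have missed a temporary period of responsiveness. Small intestinal organoids have spontaneous YAP activity for approximately their first three days, and an enhancer may need that activity to be present. PGE2 remains effective later, so passing this control does not validate the negatives.

Remedy: Retest earlier before concentrating or discarding anything.

1. Stain untreated colonic cultures for nuclear YAP on Days 1 through 4. This is essential because the evidence covers only concentrated melatonin in mouse small intestine.
2. Start fractions before the signal drops, provisionally on Day 1. After 24 hours, renew them with or without nonsaturating PGE2, and harvest 24 hours later.
3. Include control medium at the same age, and try 500 µM melatonin as a reference, although it is unvalidated in colon.
4. From live-cell Sca1+ percentages, compute (fraction with PGE2 − PGE2) − (fraction − control medium) for each biological replicate.
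5. Confirm consistently positive fractions with Clu, and compare equally long early and late exposures. Factors that activate YAP directly may work at both times.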